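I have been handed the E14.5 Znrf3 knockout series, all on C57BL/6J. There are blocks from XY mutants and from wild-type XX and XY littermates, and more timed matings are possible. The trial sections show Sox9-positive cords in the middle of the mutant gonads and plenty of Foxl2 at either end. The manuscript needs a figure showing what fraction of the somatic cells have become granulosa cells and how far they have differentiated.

My main concern is what those Foxl2 cells are. In this mutant, supporting-like cells (SLCs) expand and take on ovarian expression, so counting everything Foxl2-positive and Sox9-negative would inflate the answer. Masking the rete and interstitium won't solve it, because Pax8 expression reaches the poles. Nobody has measured the overcount in sections.

1. I'll stain Foxl2, Sox9 and Pax8 together, with Nr5a1 to outline somatic tissue. Mesonephric tubules are my Pax8 positive control, but the cutoff must come from negative-control background. Foxl2-rich SLCs have the least Pax8, and a bright cutoff would miss them.

2. I'll tally each pole, the centre and the mesonephric border separately.

3. Foxl2 cells with neither Sox9 nor Pax8 are candidate granulosa cells. Those with Pax8 are possible SLCs, and those with Sox9 but no Pax8 are mixed.

4. I'll calculate 100 × candidates / gonadal somatic cells, then redo it with every Foxl2-positive, Sox9-negative cell. These aren't strict bounds, since Pax8 occurs outside SLCs, and faint SLCs or precursors can pass as candidates.

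5. Adjacent sections get Sox9/Fst or Col18a1/Sulf1, because SOX9 and FOXL2 proteins rarely coexist and can understate mixed identity.

This scheme is unvalidated and no known marker cleanly divides the types, so the figure must say provisional. For real proportions, I need single-cell RNA sequencing of individual gonads, clustered with stage-matched XX and XY controls, counting granulosa cells, SLCs and precursors separately.

For differentiation, I'll rank genes by area under the ROC curve for wild-type granulosa versus other XX cells. I'll add them sequentially to a generalised linear model, keeping those that improve cross-validated discrimination until it plateaus, at roughly 25–50 genes. After repeating this for Sertoli cells among XY cells, I'll plot both scores for every supporting cell and read them alongside the clusters, since SLCs can score as granulosa.

Wild-type XY gonads should have almost no mixed cells by now. I'll stick with littermate controls, because C57BL/6J testes commit later and look more feminised than CD1 testes.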